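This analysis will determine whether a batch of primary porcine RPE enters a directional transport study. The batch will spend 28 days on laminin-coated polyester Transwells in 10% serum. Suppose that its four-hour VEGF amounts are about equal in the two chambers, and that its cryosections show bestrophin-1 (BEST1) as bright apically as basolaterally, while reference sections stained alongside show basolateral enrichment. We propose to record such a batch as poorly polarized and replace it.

Rejection is the right decision for that batch. An even VEGF split would be insufficient alone, because day-28 porcine RPE on laminin gives that reading even when its membranes are polarized. In those cultures, however, BEST1 is enriched basolaterally. Here the sections would show no such enrichment, with a reference demonstrating that the stain works. The evidence that could have cleared the batch would instead count against it.

The decision will be documented as follows.

1. We will list the VEGF concentration and medium volume for each chamber, multiply them to obtain amounts, and report the basal amount divided by the apical amount for each insert.

2. We will record the BEST1 result from 10 µm cryosections imaged at 63×, using (basolateral intensity/area) ÷ (apical intensity/area). Basolateral enrichment gives values above one, whereas equal brightness on the two sides gives about one. The reference sections will be reported with the same imaging settings.

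3. We will summarize both measurements by insert, so that several images of one membrane are not counted as independent cultures.

4. We will attach the routine resistance readings and morphology notes. These will describe the batch, but good resistance will not reverse the decision, since directional transport requires correctly organized membranes as well as a barrier.

5. We will limit the conclusion to this preparation. Laminin ordinarily supports basolateral BEST1 under these conditions, and one failed batch gives no reason to remove it from the protocol.

The reason for the flat VEGF ratio need not be resolved, and a longer collection would not alter what the sections show. A batch with both findings will be logged as poorly polarized, withheld from the transport study and replaced with a fresh isolation.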